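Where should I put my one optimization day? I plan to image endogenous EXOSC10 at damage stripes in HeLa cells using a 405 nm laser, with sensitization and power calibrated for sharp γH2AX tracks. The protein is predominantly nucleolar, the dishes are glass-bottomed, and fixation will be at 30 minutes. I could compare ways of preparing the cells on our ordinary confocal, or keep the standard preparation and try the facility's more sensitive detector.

**Best answer:** People will ask whether a 405 nm laser makes enough damage, but your γH2AX calibration deals with that. Think instead about where the protein is before you fire. When most of a molecule is gathered in a few spots, those spots dictate the exposure, and probably little is left in circulation to collect anywhere new. A better detector brightens the spots along with everything else, and it cannot add protein to the track. Your spots are nucleoli, so the risk is calling EXOSC10 absent from stripes that do recruit it.

I'd spend the day on the cells. With a 365 nm laser, EXOSC10 stripes in HeLa become prominent once ribosomal RNA synthesis is inhibited and the protein spreads into the nucleoplasm. I suspect the same will hold at 405 nm, and paired treated and untreated dishes should tell you.

Give the treated dishes 40 nM actinomycin D, about 50 ng/mL, for one hour before irradiation, and keep it in the imaging medium. In unirradiated cells, confirm that the signal shifts out of nucleoli and look for any rise in background γH2AX. Then compare the fraction of tracks containing EXOSC10.

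Take care with the dilution. At 40 nM the drug acts mainly on RNA polymerase I, whereas 8 µM also inhibits polymerase II and impairs the recruitment you want to see.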